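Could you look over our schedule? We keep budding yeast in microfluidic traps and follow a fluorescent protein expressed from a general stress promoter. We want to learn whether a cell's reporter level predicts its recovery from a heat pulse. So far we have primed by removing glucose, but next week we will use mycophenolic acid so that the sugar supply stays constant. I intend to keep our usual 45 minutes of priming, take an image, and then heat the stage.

Measure the new drug's time course before fixing the heat pulse. Stressors that feed one reporter can differ tenfold in speed. For σB in Bacillus subtilis, 40 µM CCCP gives a transient signal that is half-maximal in about 20 minutes, whereas 60 µg/ml mycophenolic acid takes about 190 minutes and stays high. The likely reason is that it must first deplete guanine nucleotides, so at 45 minutes you could be heating unprimed cells. Those bacterial timings cannot be assumed for yeast.

First, use dye to find when new medium reaches the traps. Then image drug-treated and solvent-treated cells every 10 minutes for at least 10 hours, without heating. If the reporter responds, calculate (mean − baseline)/(maximum − baseline), extending the run if the curve is still climbing.

If the value settles above roughly 0.9, apply heat during that plateau. Score each cell from its last four to six frames beforehand, minus its baseline. If you find a brief peak, target it precisely. Record growth too, since hours of depletion could affect recovery by themselves.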